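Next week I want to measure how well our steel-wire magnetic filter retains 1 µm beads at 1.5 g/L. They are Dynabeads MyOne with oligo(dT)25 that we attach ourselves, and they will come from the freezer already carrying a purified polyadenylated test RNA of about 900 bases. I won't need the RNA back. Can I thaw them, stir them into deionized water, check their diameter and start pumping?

Replace the water with pH 7.5 lysis/binding buffer containing 21.20 g LiCl, 15.76 g Tris-HCl and 10.0 g SDS per litre. Surprisingly, your beads remain single when stirred in this salty mixture, whereas water gives clumps several micrometres wide within minutes, which can exaggerate retention. Freezing also clumps them, and stirring won't reliably fix either problem. After thawing and before each filter test, treat 0.4 L with a probe sonicator for a minute at 52.3 kW/m³. Clumps come back in water, so use buffer for both the sizing dilution and the feed.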